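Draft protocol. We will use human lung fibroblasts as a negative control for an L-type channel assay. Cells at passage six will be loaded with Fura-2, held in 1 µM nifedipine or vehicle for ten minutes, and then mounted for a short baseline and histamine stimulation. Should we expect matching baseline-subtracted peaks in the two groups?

Comments. That expectation assumes a blocker does nothing where its target is missing. But a compound can reach the same readout through another process, and the target gets the blame. Valinomycin, added to speed a membrane enzyme by removing an opposing voltage, can also inhibit that enzyme and hide the acceleration.

Here the second action would be on resting calcium. Limited evidence shows that nifedipine alone, even at 1 µM, can raise it in lung fibroblasts. Your recording would miss the onset, and a higher baseline or depleted stores could reduce the peak, making your negative control look positive. Qualify the cells as follows.

1. Apply about 50 mM KCl, replacing equimolar NaCl, then histamine. A suitable negative control should answer only histamine.
2. On fresh coverslips, record two minutes without drug and the full ten minutes in nifedipine. Run vehicle identically.
3. Add histamine if the trace remains flat. If it rises, change the control cells or use an unrelated blocker that is silent alone.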